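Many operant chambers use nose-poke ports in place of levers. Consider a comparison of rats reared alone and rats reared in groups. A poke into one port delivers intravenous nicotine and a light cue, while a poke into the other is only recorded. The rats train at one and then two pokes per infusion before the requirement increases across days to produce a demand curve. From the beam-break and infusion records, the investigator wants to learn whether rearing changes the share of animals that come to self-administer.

Rats explore holes readily, and when an infusion costs only two pokes, visiting both ports can deliver a substantial dose. An animal may therefore have little reason to favor the active port until the requirement grows. Discarding all rats without a preference at the end of training can understate acquisition, widen the apparent rearing effect, and leave a demand curve that describes only early discriminators. The remedy is to let high-intake animals continue, under rules fixed in advance.

Begin by running saline controls from each rearing condition with the same cues and schedules. Exploration and the light alone can generate many infusions, so a cutoff borrowed from lever experiments may mislead. For every three-session window, starting with sessions one to three, compute the upper 95% confidence limit of the saline mean:

Limit = mean + t × SD/√n

Here n is the number of controls, and t has n − 1 degrees of freedom. A rat qualifies early if its average infusions exceed the matching limit and it averages at least two active pokes per inactive poke.

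When training ends, check catheters and remove animals whose lines have failed. Move the early qualifiers into the demand phase together with every rat that passes on intake alone. Any of the latter that achieves 2:1 over a predetermined window is a late acquirer, and its demand data are retained. Intake is not judged again, since rising prices suppress it. Rats that took too little in training, or never develop a preference, are non-acquirers.

Show the proportion acquiring at each training ratio and after adding late acquirers. List the criterion each failing rat missed, fit demand with and without the late group, and compare intake in all rats and in acquirers only. Passing saline animals through both tests indicates the false-positive rate.

These checks matter because the evidence is sparse and comes from levers. Practice, drug exposure, or age could also explain a late preference, and groups with similar final proportions may still differ in intake or learning speed.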